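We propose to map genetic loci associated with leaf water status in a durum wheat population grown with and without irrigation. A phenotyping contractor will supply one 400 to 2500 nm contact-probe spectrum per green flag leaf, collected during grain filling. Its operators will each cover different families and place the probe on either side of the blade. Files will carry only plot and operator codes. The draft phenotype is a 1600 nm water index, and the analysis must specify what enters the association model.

We will replace the index with equivalent water thickness, obtained by fitting the PROSPECT 5 leaf model to each spectrum. The lower face of durum flag leaves reads wetter on 1600 nm indices, so operators' habits could appear as inherited differences between families. That risk holds whether the gap stems from leaf structure, composition or water distribution, and the files will not let us separate faces. Equivalent water thickness distinguishes irrigated from rainfed plants with no detectable face effect in these leaves. Its plot means will enter the association model.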